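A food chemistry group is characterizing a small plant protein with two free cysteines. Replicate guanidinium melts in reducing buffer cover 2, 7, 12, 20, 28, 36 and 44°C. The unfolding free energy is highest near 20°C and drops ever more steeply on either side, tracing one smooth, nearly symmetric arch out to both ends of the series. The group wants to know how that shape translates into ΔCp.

Unfolding exposes buried nonpolar surface to water, which raises the heat capacity. The unfolding entropy therefore grows with temperature as dΔS/dT = ΔCp/T. Because the slope of ΔG is −ΔS, it follows that d²ΔG/dT² = −ΔCp/T. The bend of the arch thus measures ΔCp directly.

This reasoning fails if apparent ΔG forms a shelf in the cold, as happens in wild-type E. coli RNase H, because the shelf weakens the bend and lowers the estimate. Here the decline keeps steepening all the way to 2°C, just as the equation requires. Merely containing cysteines is no ground for rejecting data.

Integrate twice with ΔCp constant, starting from the peak temperature Ts, where the slope is zero and ΔG equals the enthalpy ΔHs. The result is ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)].

The group should fit this expression to the complete series using absolute temperatures, look over the residuals, and bootstrap within temperatures for error bars. The coldest melts stay in, since they constrain the curvature strongly.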